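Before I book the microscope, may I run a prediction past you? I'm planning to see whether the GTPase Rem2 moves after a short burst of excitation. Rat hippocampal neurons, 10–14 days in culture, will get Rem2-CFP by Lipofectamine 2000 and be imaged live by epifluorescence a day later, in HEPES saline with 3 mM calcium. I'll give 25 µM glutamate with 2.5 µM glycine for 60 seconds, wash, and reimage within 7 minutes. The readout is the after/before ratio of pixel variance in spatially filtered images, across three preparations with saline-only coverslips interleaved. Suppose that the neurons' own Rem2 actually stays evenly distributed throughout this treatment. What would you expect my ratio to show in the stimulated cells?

Your variance measure rises when fluorescence gathers into small bright patches. If native Rem2 stays evenly spread, the question is whether the fusion would do something different after glutamate.

The obvious candidate is clustering through CFP. Older CFP variants dimerise weakly, with a dissociation constant of roughly 100 µM, and that can matter when they are crowded on membranes or attached to proteins that already form oligomers. But any such tendency would be present in the before image too. To raise your ratio, it would have to switch on within minutes of stimulation. CFP has no calcium-sensing or synaptic targeting domain, and expression will barely change in seven minutes. The tag could reinforce clusters that Rem2 had started, but under your assumption there are none to reinforce.

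Glutamate also acidifies the cytoplasm, but CFP is fairly tolerant of that, and any dimming should be broad and would nudge the variance down. Bleaching does the same, and your saline coverslips will show how much. Since variance scales with brightness squared, normalising each image to its mean keeps these small losses out of the comparison.

I'd therefore expect the fusion to stay as evenly distributed as the native protein. The after/before ratio in stimulated cells should be close to 1, about the same as in the saline controls, across all three preparations.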